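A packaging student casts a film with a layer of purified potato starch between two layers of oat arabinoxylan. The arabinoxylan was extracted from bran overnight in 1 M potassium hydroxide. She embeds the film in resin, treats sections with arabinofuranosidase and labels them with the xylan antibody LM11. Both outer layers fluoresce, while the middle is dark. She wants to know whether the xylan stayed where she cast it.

**When can a dark layer conceal xylan?**
In native walls, such as those beneath oat aleurone, xylan can stay hidden after arabinofuranosidase, probably because acetyl groups remain. Such sections need urea swelling and NaOH before interpretation.

**Could that happen in this film?**
No. Extraction in potassium hydroxide already removed the acetyl esters, and the outer layers show that this xylan binds LM11.

**What should she conclude?**
With her usual antibody controls, she can report that no detectable xylan entered the starch layer. The sections need no further pretreatment.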